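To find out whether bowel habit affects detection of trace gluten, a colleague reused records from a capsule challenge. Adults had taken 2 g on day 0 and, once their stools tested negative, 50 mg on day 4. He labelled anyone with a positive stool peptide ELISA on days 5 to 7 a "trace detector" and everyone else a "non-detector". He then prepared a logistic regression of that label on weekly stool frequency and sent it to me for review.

Rebuild the outcome by timing each positive from both doses before fitting anything. The working windows are 0.5 to 3 days for 50 mg and 0.5 to at least 8 days for 2 g. Days 5 to 7 lie inside both, so every "trace detector" becomes "indeterminate, possible carryover".

The negative stools do not rescue the labels. Gram doses can produce renewed positives after several clear days, even a week or more later, at levels typical of a trace dose. If bowel habit influences that delayed excretion, the regression could show an association unrelated to detecting 50 mg.

He should report detection with the indeterminate cases counted each way and state that these records cannot isolate the later dose. His regression needs a challenge with 50 mg given first, after negative stools and more than a week without gluten. Two weeks is prudent, though untested.

Little is known about how often rebound occurs. Volunteers given only 2 g, then screened and sampled identically, would show whether bowel habit predicts late positives by itself.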